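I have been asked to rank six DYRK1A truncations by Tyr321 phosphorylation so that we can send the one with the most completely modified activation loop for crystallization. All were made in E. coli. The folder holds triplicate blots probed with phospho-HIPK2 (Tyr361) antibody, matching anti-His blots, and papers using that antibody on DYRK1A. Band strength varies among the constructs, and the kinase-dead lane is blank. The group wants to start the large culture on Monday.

The ranking assumes that these bands measure Tyr321, and nothing in the folder establishes that. The dead enzyme lacks all its autophosphorylation, so its lane would be blank whichever phosphotyrosine the antibody binds. Triplicates, citations and the resemblance to HIPK2 leave that gap open. In fact, this antibody recognizes bacterial DYRK1A-Y321F, probably through other autophosphorylated tyrosines. The evidence is qualitative, and I cannot say how much of a wild-type band comes from elsewhere. Our brightest construct might simply retain more of those tyrosines.

My first job is therefore to make Y321F versions of the candidates and express them beside their unmutated and kinase-dead counterparts under identical conditions. I will probe that panel with our antibody, any alternatives and a general phosphotyrosine antibody. An antibody sold for DYRK1A must pass the same test.

For each lane, I will subtract the kinase-dead background from the phospho-signal and divide by the anti-His signal. A construct with barely detectable anti-His gets no ratio.

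If Y321F keeps a band, that antibody cannot rank loop phosphorylation. Subtracting the mutant from its parent will not rescue the ranking, since the substitution can change activity and hence the other sites. If Y321F loses the band, I need to see that it still autophosphorylates somewhere else, or I may only have made a second dead enzyme.

Should no antibody pass, I will request tandem mass spectrometry to locate the phosphate. Because the group cares about completeness, I will also ask for calibrated measurements of the modified and unmodified loop peptide.

Today I can tell them that the HIPK2 antibody indicates tyrosine autophosphorylation, so the positive preparations contain kinase that folded into an active form. Tyr321 is an independently established site, but these blots cannot say which construct carries the most phosphate there. Any choice made by Monday should rest on yield and homogeneity.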